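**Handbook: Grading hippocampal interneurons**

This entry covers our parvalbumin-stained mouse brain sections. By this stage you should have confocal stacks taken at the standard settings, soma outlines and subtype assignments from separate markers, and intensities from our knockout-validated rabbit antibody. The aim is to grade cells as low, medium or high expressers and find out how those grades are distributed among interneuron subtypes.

Grading immediately could put a protein-rich subtype in the low group, because even specific antibodies can underlabel particular cell types.

1. Co-stain with another host's parvalbumin antibody, preferably targeting a different epitope, since repeating the original stain repeats its bias.
2. Grade cells separately with each antibody and cross-tabulate by subtype, because pooled agreement can hide a discordant minority.
3. Accept differences only when both antibodies agree in direction and the effect clearly exceeds their disagreement. Otherwise, report antibody-specific labeling, since the stains alone cannot reveal which is right.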